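Dear student,

More data should mean more power, or so a geneticist would suppose when asking which protein-binding motifs are disrupted by variants that open or close chromatin. Yet searching a whole tissue's accessible DNA buries motifs that matter in just one cell type. They emerge when that cell type's regions are tested alone.

Someone filming nematodes might equally trust total body bending to reveal a neuron's influence. But bending comprises undulation and turning, and one tends to grow as the other shrinks. The total can look unchanged until the two motions are measured apart.

Both investigators have lumped together things that behave differently, and so made a real effect look like nothing. Now consider your plan.

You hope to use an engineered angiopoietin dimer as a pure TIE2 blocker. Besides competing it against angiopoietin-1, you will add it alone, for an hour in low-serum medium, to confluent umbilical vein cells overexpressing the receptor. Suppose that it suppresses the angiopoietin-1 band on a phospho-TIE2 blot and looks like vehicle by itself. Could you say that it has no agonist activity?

Your lysate lumps junctional TIE2 with all the rest. A weak ligand may activate only a small junctional pool, the counterpart of that one cell type, and the bulk receptor probably hides it. Nothing need move in the opposite direction, as it does in the worm. Since a partial agonist can also compete with a strong one, both of your results could come from a protein that stimulates the very pathway you mean to silence.

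The geneticist and the worm watcher can reanalyse their files, but lysis destroys location, so you need intact cells. Give confluent coverslips a dose series of the dimer alone, beside vehicle and angiopoietin-1. Label phospho-Tyr992 and total TIE2, define junctions from the total image, and find their background-corrected phospho/total ratio. Write "no detectable agonism" only if, across three independent experiments, the positive control raises that ratio and the dimer does not.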